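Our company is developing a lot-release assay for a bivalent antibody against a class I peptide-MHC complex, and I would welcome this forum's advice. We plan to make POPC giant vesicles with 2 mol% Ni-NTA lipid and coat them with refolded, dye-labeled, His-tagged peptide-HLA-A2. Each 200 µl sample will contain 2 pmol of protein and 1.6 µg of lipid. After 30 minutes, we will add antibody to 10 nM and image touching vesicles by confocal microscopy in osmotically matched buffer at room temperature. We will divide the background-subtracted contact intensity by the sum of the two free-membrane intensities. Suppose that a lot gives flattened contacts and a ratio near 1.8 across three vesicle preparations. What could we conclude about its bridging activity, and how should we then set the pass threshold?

What would 1.8 mean? Two touching membranes with unchanged protein density give a ratio of 1, because the denominator already counts both. So I would read 1.8 as about 80% enrichment, provided the optics are comparable at both locations.

Could flattening alone explain it? Osmotic matching limits deflation, and nonspecific lipid adhesion would tend to exclude a bulky protein rather than concentrate it. Something is probably holding HLA in the contact.

Must that be the antibody? The usual interpretation assumes that the coated vesicles don't adhere by themselves. Refolded HLA preparations can contain aggregates or misfolded heavy chains, and a particle with several His tags could link two membranes while carrying dye into the contact. Is there spare nickel lipid for that? I get 1.6 µg/760 g/mol = 2.1 nmol of lipid, of which 2% is 42 pmol, with about 21 pmol facing outward. Against 2 pmol of protein, there is plenty. This is only a risk, but three vesicle preparations made with the same protein would not exclude it.

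If the antibody is responsible, does the ratio measure potency? Not necessarily. HLA is at 2 pmol/200 µl = 10 nM, while the antibody supplies 2 × 10 = 20 nM of binding sites. Excess antibody can occupy the antigens separately and reduce bridging, so a partly inactive lot could score as well or better. Antibody aggregates could also raise the signal.

What would I commit to, then? I would call the result consistent with bridging, which I think is the likeliest explanation, but I am confident that it cannot yet support a pass threshold. First, I would require contacts to show no enrichment with antibody omitted or replaced by its Fab. Second, I would titrate each lot beside a qualified reference and measure relative potency on the rising part of the curve, setting limits from repeat reference runs and deliberately degraded lots.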